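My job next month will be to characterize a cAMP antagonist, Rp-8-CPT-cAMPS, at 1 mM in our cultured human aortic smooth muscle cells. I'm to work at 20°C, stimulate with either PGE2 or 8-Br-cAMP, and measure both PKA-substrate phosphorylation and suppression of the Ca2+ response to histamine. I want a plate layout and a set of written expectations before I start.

My first instinct is to use one high dose of each stimulus and write "bands fade, suppression fades." That is wrong for these cells, so I need a prediction for each assay.

On the blot, the antagonist should abolish the response to 8-Br-cAMP (10 mM, 20 minutes) and remove only part of the response to PGE2 (10 μM, 5 minutes). In the Ca2+ assay, both stimuli will still reach their usual maximum, but I'll need about three times as much to get halfway there. A top dose alone would make a working antagonist look inert.

That means most of my wells belong to dilution series, running from no effect to a clear plateau. I'll report each maximum, subtract the inhibited pIC50 from the control value, and raise ten to that difference for the fold shift.

I'm tempted to write that PGE2 saturates the relevant PKA with local cAMP, but that's unproven. The substrate controlling Ca2+ might just need little kinase activity.

I'll lay out four complete curves, covering each stimulus with and without antagonist, and reserve sister wells for blotting.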